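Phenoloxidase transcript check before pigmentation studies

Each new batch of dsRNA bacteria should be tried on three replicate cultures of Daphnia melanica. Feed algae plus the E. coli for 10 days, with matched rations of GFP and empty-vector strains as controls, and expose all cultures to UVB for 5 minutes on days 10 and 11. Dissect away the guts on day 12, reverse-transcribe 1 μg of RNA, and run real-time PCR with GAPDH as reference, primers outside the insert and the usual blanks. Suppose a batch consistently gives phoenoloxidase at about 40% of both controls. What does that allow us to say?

Relative qPCR works best on clean RNA from comparable tissue with a steady reference, so it is worth asking whether pigmented, irradiated, bacteria-fed Daphnia meet those conditions. GAPDH can respond to diet and stress, but your cultures share the ration and UVB exposure, and the GFP strain controls for dsRNA itself. To create this result, GAPDH would have to rise 2.5-fold only with the phenoloxidase construct. That is unlikely, and with equal RNA input you would see it as a GAPDH Ct about 1.3 cycles earlier.

The method also assumes that the extract doesn't inhibit the enzymes, and melanin can copurify with RNA and do so. However, inhibition would have to affect phenoloxidase much more than GAPDH, and consistently more in the targeted animals. Those should have the same amount of melanin or less, so this is a poor explanation.

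Finally, your animals carry bacterial RNA and plasmid containing part of the target sequence. Primers outside the insert keep these from being counted, and removing the guts means the measurement mainly reflects the rest of the body.

You can therefore say that the batch produces a sequence-dependent knockdown of roughly 60% in phenoloxidase mRNA in gut-removed animals on day 12, under this UVB regime, consistent with RNAi acting beyond the gut. That qualifies it for the pigmentation studies, which will show how far the lower transcript level translates into less melanin.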